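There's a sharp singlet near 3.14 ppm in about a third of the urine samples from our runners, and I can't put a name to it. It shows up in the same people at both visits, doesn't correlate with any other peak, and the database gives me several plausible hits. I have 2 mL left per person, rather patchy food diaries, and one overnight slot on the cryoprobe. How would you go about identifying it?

My best bet is dimethyl sulfone, also sold as the joint supplement MSM, which is popular with runners. It gives just one singlet, at about 3.14 to 3.16 ppm, which would explain the lack of correlations, and regular use would explain the same people showing it twice. Ask them about supplements, including glucosamine blends, as food diaries often miss these. Smaller amounts also come from diet and gut bacteria.

Do a spike before using the overnight slot. Prepare your strongest sample as usual, typically 540 µL of urine plus 60 µL of buffer, record a spectrum, then add enough authentic dimethyl sulfone to roughly double the peak. It should grow as one symmetrical line with no extra width. A shoulder or second line rules it out.

Because singlets can coincide, use the cryoprobe to check the carbon shift on an unspiked aliquot. Run a multiplicity-edited HSQC for two or three hours, a quick one of the standard in the same buffer, and an HMBC optimised for 8 Hz on the urine for the rest of the night. Dimethyl sulfone should show a methyl carbon near 44 ppm and no correlations to other carbon shifts.

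The main alternative is malonate, near 3.12 ppm, which would show a methylene carbon around 50 ppm and an HMBC correlation to a carboxyl carbon. It also moves when you acidify an aliquot to about pH 4, whereas dimethyl sulfone stays put. Proline betaine from citrus is nearby at 3.11 ppm, but is unlikely without a correlated singlet near 3.30.

If nothing matches, search HMDB or BMRB with the proton and carbon shifts together and spike the best remaining candidate. After that, I'd compare a few positive and negative samples by mass spectrometry, keeping 1 mL per person frozen for the purpose. Include GC-MS, since routine LC-MS can miss small neutral compounds.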